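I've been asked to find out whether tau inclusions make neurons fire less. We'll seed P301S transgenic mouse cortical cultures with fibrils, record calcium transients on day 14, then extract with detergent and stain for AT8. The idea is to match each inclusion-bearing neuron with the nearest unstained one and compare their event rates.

I can't assume that nearest cell is healthy. In this system, extraction strips diffuse and punctate AT8 from neurons without inclusions. Whether that signal harms them is unsettled, but I could be comparing two affected groups.

Labs get different results, so I'll first stain seeded and unseeded P301S cultures with and without extraction. If seeding lifts neighbours' unextracted AT8 beyond replicate scatter, I'll classify without extraction. Otherwise I'll score only inclusions. Either way, I'll record unseeded P301S cultures too, and make them my reference unless the neighbours match them in both staining and firing.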